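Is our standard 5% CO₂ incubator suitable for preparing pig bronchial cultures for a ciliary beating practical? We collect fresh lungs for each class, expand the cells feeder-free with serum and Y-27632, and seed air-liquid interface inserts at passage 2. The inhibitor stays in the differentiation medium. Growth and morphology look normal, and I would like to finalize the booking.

Expansion oxygen matters when pig airway cells are passaged for a long time. By around passage 30, cells grown in air usually fall apart during differentiation despite looking healthy, so such work calls for expansion at 2% O₂. You seed at passage 2 with Y-27632 present, when expansion oxygen makes little difference. Book your standard incubator for both stages. Let the inserts reach confluence, feed them from below with your usual differentiation medium, and confirm an intact layer with beating cilia before the class.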